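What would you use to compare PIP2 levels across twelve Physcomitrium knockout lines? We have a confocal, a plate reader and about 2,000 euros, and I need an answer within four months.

I'd use phosphate radiolabelling and thin-layer chromatography (TLC), borrowing space in a licensed isotope lab. It is sensitive enough for the very low PIP2 levels in plants, needs no new transgenics, and the consumables should fit your budget. Arrange access and training now, as these may be the slowest steps.

1. In month one, grow all twelve lines and their parent as protonemata on cellophane, subculturing weekly. Compare them at six or seven days, since tissue composition can affect the result.
2. Pilot with wild type. Start with 10 to 20 mg of tissue in 200 µl of phosphate-free medium and 10 to 20 µCi of phosphorus-32 orthophosphate, labelling overnight.
3. Stop with perchloric acid and extract with acidified chloroform and methanol, because neutral extraction recovers PIP2 poorly.
4. Separate on oxalate-treated silica plates in an alkaline solvent, alongside standards, and phosphorimage. Express PIP2 and PIP as fractions of total labelled phospholipid.
5. In months two and three, run at least four independent cultures per line, with wild type on every plate. Compare each line with wild type using Dunnett's test, and leave month four for repeats.

The isotope's half-life is 14 days, so have the cultures ready before ordering. This method measures relative labelling and doesn't separate PIP2 isomers, though PI(4,5)P2 normally dominates.

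Without isotope access, use a competitive PI(4,5)P2 mass ELISA on your plate reader. Your budget will probably cover only one or two kits, and thirteen genotypes with three cultures in duplicate take 78 wells before standards. First check that wild-type extract is detectable and that spiked PIP2 is recovered. Mass spectrometry is better for absolute amounts if a collaborator already measures phosphoinositides, which routine lipidomics usually misses.

I'd save the confocal for examining a PH(PLC) reporter in the two or three most interesting lines. It shows where PIP2 is, but making twelve matched reporter lines would strain your deadline.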